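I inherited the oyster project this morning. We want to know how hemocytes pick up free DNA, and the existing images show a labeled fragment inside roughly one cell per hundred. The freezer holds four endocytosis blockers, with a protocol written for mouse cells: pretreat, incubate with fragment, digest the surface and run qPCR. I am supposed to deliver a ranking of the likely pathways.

What will be in each tube? Mostly cells that normally contribute nothing. If a drug makes just one in a hundred leaky, they could replace all the signal it blocks. One in five could give me twenty times control, and I cannot count on digestion to remove that. Ranking raw qPCR values might just rank membrane damage.

So the doses come first. The mouse conditions cannot vouch for hemocytes, because the damaging drugs differ between cell types.

I will confirm the uptake fraction, f, by confocal imaging after protease stripping. Then I will titrate each blocker, adding impermeant dye alongside the fragment to get the newly leaky fraction, d. Fragment brightness in leaky cells divided by that in genuine uptake cells gives k. Leakage adds about kd/f to my treated-to-control ratio, so seeing a halving requires that term to be far below 0.5.

This check is only reasoned, so I will compare it with how the cells look. If no dose passes, I will sort intact cells or switch blockers. Only repeatable decreases with independent drugs will earn a pathway a place in my report.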